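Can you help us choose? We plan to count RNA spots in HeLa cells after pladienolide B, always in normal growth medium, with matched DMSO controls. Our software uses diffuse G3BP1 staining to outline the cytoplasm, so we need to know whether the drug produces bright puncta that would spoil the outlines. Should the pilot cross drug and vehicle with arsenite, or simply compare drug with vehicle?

Solvent effects are the usual worry, but your matched DMSO covers them.

More interesting is the resting-only test, which overlooks any change that emerges under demand. Splicing inhibition suppresses stress granule assembly, and unchallenged cells conceal this. Conversely, G3BP1 puncta such as madrasin's need not be stress granules at all.

Either matters only if you draw conclusions about stress granules. Your cells may well lose the ability to make them, but your experiment never asks them to, and a bright spot disturbs an outline whatever its identity.

Use the simple comparison. Treat at your intended dose and duration, stain G3BP1, and run the software on both groups. If its outlines follow the cell edges, proceed.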